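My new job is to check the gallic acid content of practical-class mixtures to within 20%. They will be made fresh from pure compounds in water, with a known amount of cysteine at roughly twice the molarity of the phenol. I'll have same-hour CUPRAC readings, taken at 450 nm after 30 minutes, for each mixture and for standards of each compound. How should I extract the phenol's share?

Cysteine oxidising on the shelf would be the first concern, but these solutions will be read within the hour.

I am dividing a joint signal between two contributors, which works only if neither changes the other's response. Reactants in one tube don't always oblige. In FRAP, this pair reads up to about twice its sum, possibly because the thiol reacts with oxidised phenol, and subtraction would badly overstate the gallic acid.

But that excess depends on the assay, and mine is CUPRAC, where simple mixtures of phenols and small thiols add within about 5%. That sits comfortably inside my tolerance.

Plain subtraction will do. I'll remove the reagent blank from every reading, look up the absorbance for the known cysteine concentration on its standard curve, and deduct it. The remainder goes onto the gallic acid curve, and I'll multiply by the dilution factor.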